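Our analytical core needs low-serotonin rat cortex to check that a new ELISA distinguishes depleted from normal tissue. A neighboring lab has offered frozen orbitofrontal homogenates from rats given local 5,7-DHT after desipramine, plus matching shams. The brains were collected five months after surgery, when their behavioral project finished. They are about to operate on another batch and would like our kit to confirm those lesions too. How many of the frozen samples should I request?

Ask for tissue from the new batch instead. Those five-month samples will probably read about the same as shams, making a good kit look faulty however many you run. Local infusion mostly spares the raphe neurons, and orbitofrontal serotonin can be fully restored in around three months after being down some 80% at three weeks. Medial prefrontal lesions tend to retain part of their deficit.

Have your neighbors prepare extra lesioned and sham rats and collect them when their key behavioral stage opens, ideally near week three. That supplies your depleted material and verifies their procedure.

Calculate rats per group as 16 × (SD/difference)² + 1 for 80% power at two-sided 0.05. If your SD were 40 percentage points, an 80-point gap would require five, plus spares. Check split samples by HPLC, including noradrenaline, dopamine and adjacent cortex, against raw sham concentrations.

The recovery timetable is only loosely established, so run a few old samples by HPLC too. Normal readings would give no reason to discard their earlier behavioral results.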